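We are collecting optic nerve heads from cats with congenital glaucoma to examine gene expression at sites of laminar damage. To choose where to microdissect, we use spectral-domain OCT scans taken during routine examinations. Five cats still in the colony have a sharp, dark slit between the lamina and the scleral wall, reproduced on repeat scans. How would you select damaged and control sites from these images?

Establish that the slits are anatomical while you can still rescan the cats. The sclera is birefringent, and ordinary OCT loses signal when returning light no longer matches the reference polarization. The resulting false slit can recur across scans and appear en face. Dissecting one would put intact tissue into your damaged group.

Unless your images are already polarization-independent, take closely spaced scans on an instrument with two orthogonal detection channels at matched reference power. Add the complex signals before squaring, |E1 + E2|², and pinpoint each slit in this conventional-looking view. Next, square before adding, |E1|² + |E2|², and inspect the very same plane, followed by both en face projections. Drop slits that close up. Sample those that remain open and unshadowed, taking controls from comparable, continuous stretches of the insertion.

Without such an instrument, call the sites suspected defects, name your device, and state that birefringence artifact was not excluded. Changing the beam angle may expose a doubtful slit, but that check is unvalidated and a stable slit proves nothing. Evidence in cats is thin, so inspect neighboring histological sections too.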